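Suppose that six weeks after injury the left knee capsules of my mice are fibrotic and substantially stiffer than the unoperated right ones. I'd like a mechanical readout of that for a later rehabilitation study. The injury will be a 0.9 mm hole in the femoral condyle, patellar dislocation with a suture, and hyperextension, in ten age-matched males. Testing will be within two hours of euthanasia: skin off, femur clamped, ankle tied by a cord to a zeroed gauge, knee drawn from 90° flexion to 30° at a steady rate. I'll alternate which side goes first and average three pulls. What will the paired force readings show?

Let's sketch the limb as a lever, where cord force times its perpendicular distance from the knee gives torque. This kind of test comes from larger joints, such as rabbit and rat knees. It relies on the resistance being large enough to measure, the surrounding muscle being passive, and the movement actually loading the scarred tissue. We need to check those in a mouse.

First we take scale. Knee torques of roughly a few newton-millimetres, over a tibia just under two centimetres long, give forces of roughly tenths of a newton or less. The lower leg weighs only a few millinewtons. A gauge built for tens of newtons could miss the difference, but an ordinary small load cell will resolve it.

Next, removing only the skin leaves the hamstrings and gastrocnemius resisting alongside the capsule. To hide a substantially stiffer capsule, they would have to dominate the force and vary widely between legs, or become much slacker on the injured side. Pairing accounts for much of their contribution, and guarding an injured knee is more likely to shorten the flexors. Extension also loads the posterior capsule, which is the part that hyperextension damages.

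Finally, rigor can begin within two hours in so small an animal. It could add noise to late tests, but legs measured minutes apart share most of it, and alternating the order prevents it from favouring one side.

We should therefore expect the left knees to need more force than the right in most pairs, with the gap widening towards 30°. The ratio will probably be smaller than the difference in capsule stiffness, because both readings include muscle. With millinewton resolution, consistent cord position and hip angle, and testing early in the window, we have a suitable readout of whole-joint passive stiffness for the rehabilitation study.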